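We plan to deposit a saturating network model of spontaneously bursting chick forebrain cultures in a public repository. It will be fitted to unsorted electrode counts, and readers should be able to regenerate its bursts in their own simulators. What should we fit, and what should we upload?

Simulated counts feed back, so their variance shapes bursts. In saturating cortical culture models, negative-binomial noise cuts bursts short. Poisson sampling with unchanged parameters gives frequent, prolonged bursts, while Poisson refitting gives very few.

That is not established for your preparation, so anyone needing Poisson should compare both samplers on one freely running fit, with identical burst detection, judging duration and interval differences against the spread over several seeds.

Fit and simulate with negative-binomial counts (mean λ, variance λ + λ²/r), and upload the sampler and preset r alongside your parameters.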